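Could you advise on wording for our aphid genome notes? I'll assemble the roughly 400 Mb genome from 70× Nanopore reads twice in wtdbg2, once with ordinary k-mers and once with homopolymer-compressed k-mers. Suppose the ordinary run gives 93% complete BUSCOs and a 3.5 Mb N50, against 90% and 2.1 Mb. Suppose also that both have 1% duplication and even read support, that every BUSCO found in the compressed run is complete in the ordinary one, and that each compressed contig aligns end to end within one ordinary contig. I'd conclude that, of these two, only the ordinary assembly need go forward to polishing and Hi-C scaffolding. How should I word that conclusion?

What we'd be throwing away is the compressed assembly, so we should ask whether it holds anything we would later miss. Both runs start from the same reads, and anything lost during extraction or sequencing is absent from both. Compression changes how overlaps are found, which could recover regions where homopolymer errors defeat ordinary k-mers. But those would appear as unmatched contigs or overhanging ends, and every compressed contig sits wholly within an ordinary one. Nor does any bridge two ordinary contigs, so we lose no joins.

Next comes consensus, where unpolished indels can hide genes from BUSCO. The three-point gap might therefore shrink after polishing. That hardly affects the choice, since every BUSCO found in the compressed run is already complete in the ordinary one, and polishing draws on the reads, which we keep.

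Could the ordinary assembly look better for the wrong reason? Retained haplotypes should raise duplication and produce stretches of half depth, whereas we have 1% duplication and even support. Symbiont sequence wouldn't explain extra insect BUSCOs, and a Buchnera chromosome is too small to account for that N50 difference. Some additional joins could be wrong, since containment doesn't validate them, but even read support argues against that, and the planned Hi-C step should expose large misjoins without needing a second assembly.

If the results are as described, we can confidently write: "Of these two wtdbg2 assemblies, only the ordinary k-mer assembly will proceed to polishing and Hi-C scaffolding. It has higher BUSCO completeness (93% versus 90%) and N50 (3.5 versus 2.1 Mb), with the same duplication (1%) and even read support. Every compressed contig aligns end to end within one of its contigs, and every BUSCO found in the compressed assembly is complete in it."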